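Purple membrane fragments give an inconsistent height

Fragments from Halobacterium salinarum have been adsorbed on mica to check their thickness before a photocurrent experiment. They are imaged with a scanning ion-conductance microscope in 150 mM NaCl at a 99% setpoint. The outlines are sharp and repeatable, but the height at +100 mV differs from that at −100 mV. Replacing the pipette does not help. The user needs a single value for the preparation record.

Every ion-conductance height is the true thickness plus the pipette's standoff over the feature, minus its standoff over the support. Standoff depends on charge even in this much salt. It is highest near neutrality and declines on both sides, and reversing the bias roughly mirrors that curve. The mean of two polarities therefore still places the more strongly charged surface too low.

To diagnose the problem, scan one field at both biases, waiting 2–5 minutes after switching. Level, align and subtract the images, and read Δh = h(−100) − h(+100) from the histogram peak separation. Multiplying Δh in nm by 5.8 estimates the fragment's charge density relative to mica in mC/m².

To obtain thickness, use atomic force microscopy at about 100 pN. A step between stacked fragments also works, provided that both exposed faces carry the same charge. The two faces of purple membrane differ, so accept only steps that disappear in the difference image.

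Experience with this procedure is limited to a few gel-phase lipids. Confirm any stacked value for this protein-rich membrane by force microscopy before using it routinely.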